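A gene's output looks flat relative to a fluorescent control, so the treatment apparently did nothing. Yet supplying human cells with extra copies of a scarce threonine transfer RNA can boost the control too, possibly because that RNA reads additional codons. Division then erases a real increase.

Biochemists meet similar trouble when using one protein as bait to catch another. A good partner can keep more bait on the beads during washing. Express the catch per unit of surviving bait, and poor partners look better than they are. In each case, the yardstick responds to the experiment.

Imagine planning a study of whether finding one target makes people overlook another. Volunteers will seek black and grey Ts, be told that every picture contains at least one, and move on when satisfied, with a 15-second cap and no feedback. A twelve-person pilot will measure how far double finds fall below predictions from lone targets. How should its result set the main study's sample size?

That calculation inherits a yardstick of its own, along with any distortion in it. Lone-target accuracy stands where the fluorescent control and bait stood, although here we subtract from the reference, so raising it enlarges the answer. Volunteers who know something is there keep going until they find it, with no matching reason to pursue a second. A sample sized for the resulting gap could be far too small to detect interference itself.

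The assurance of a target inflates the effect by improving the baseline, so remove it before piloting. Say "zero, one or two", permit an empty answer, and check that lone-target misses aren't mostly timeouts. Then size the study from that pilot's variability and a cautious effect estimate, keeping the wording identical throughout.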